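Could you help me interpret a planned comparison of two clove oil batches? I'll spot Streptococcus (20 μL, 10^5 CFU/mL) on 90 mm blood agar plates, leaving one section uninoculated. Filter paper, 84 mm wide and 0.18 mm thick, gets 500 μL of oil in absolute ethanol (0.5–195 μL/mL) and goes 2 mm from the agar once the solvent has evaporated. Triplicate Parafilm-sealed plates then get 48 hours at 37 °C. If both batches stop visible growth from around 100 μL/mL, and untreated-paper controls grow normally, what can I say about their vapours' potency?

You could say that the vapours of both batches inhibit this strain with similar potency, each having a minimum inhibitory loading of about 100 μL/mL. That corresponds to roughly 50 μL of oil per plate. Because the paper never touches the agar, the active material must have crossed the gap as vapour.

Untreated paper doesn't control for the solvent, so it is natural to ask whether leftover ethanol contributed. It would have to survive drying in an inhibitory amount, which is unlikely when 500 μL is spread through a wide, thin sheet that loses ethanol within minutes in open air. Your dilution series also checks this. The weakest solutions deliver almost 500 μL of ethanol, compared with about 450 μL at the endpoint, yet the bacteria grow on those plates. Inhibition appears as the oil increases, so you can attribute it to the oil. Drying should also leave most of the eugenol behind, since it is far less volatile than ethanol.

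How closely the batches match depends on your concentration spacing. Each true threshold lies between the highest loading that permits growth and the first that prevents it. With roughly twofold steps, a shared endpoint in all three replicates argues against a large difference, although a smaller one could fall within a step.

Report the value as the concentration applied to the paper, or as oil per plate, along with the 2 mm gap, the inoculum of about 2,000 CFU per spot and the 48 hours at 37 °C. It is not the concentration in the air, because the oil distributes itself among paper, headspace and agar. Your endpoint measures growth inhibition, and a claim of killing would require subculture from the clear spots onto fresh medium.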